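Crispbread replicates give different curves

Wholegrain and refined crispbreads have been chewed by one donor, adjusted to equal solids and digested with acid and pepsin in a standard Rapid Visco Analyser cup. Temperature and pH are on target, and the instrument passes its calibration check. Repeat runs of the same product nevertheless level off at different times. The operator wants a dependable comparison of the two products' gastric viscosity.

Averaging more runs is the usual response, but it cannot help if the paddle is dragging an intact bolus around the smooth cup. Look inside for this.

To break the lump, attach three upright plastic baffles (1 × 1 × 50 mm) to the wall, 120° apart. Retain the untrimmed paddle, leaving about 1 mm of clearance, and confirm that it rotates freely. Expect short spikes afterwards, probably from fragments catching. Keep them as a rough record of disintegration, and compare products by final baseline viscosity, which is now a relative measure.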